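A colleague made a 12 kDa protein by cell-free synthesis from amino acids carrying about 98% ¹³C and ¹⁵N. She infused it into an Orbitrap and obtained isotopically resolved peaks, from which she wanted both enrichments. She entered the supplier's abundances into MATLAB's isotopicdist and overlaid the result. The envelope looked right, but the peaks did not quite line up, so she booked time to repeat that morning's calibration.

She should test the simulation before recalibrating. Near full enrichment, isotopicdist with only its abundances edited can misplace protein peaks by 15 ppm or more, whichever analyzer recorded the spectrum. Evidence for that size is limited, but she can check it herself. A simulation at 100% should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. She should then fit with a direct centroid calculator such as emass, matching peaks within 1 ppm, because looser matching lets carbon and nitrogen enrichment compensate for each other.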